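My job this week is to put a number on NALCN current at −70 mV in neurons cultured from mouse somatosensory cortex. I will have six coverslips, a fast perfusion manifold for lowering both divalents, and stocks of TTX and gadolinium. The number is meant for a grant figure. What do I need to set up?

I can't rely on holding current alone, because the gadolinium-sensitive response in such cultures reverses around −60 mV. Perhaps outward current hides NALCN there.

So I'll cover −100 to −50 mV in TTX, calculating low minus normal, less that difference in gadolinium. If reversal lies well below zero, I'll take seven-tenths of the −100 mV result. I mustn't call that a ceiling, since it assumes pure, ohmic NALCN and could be wrong either way. I'll check that conductance flattens at the negative end, then plot both resting and scaled values as provisional until knockdown confirms NALCN.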